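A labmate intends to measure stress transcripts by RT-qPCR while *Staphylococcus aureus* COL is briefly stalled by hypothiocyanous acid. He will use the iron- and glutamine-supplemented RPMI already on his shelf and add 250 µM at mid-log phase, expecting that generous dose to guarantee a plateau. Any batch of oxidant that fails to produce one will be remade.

This plan risks having him remake good oxidant repeatedly, because 250 µM does not notably delay COL in that medium. The same dose in LB stops growth for about two hours, and roughly 135 µM stops it for one, with normal growth afterwards.

He should assess each fresh batch by its bleaching of 2-nitro-5-thiobenzoate. To get his plateau, he should switch to LB, add 176 µM at an OD540 of 0.5, and extract RNA from treated and buffer-control cultures after 30 minutes.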